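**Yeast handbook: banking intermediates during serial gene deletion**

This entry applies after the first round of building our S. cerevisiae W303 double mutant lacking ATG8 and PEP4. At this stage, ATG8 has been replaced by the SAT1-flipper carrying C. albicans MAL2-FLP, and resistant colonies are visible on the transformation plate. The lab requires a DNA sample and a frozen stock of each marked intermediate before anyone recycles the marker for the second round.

1. Restreak on YPD agar with 10 or 75 µg/mL nourseothricin. Include the parent to confirm that the dose stops unmarked cells.
2. Expand single colonies as 2 × 2 cm patches on matching plates for one to two days at 28–30 °C. Skip selective overnights, because even correct clones grow poorly in nourseothricin broth.
3. Harvest by scraping, since outgrowth in plain broth lets cells that have lost the cassette multiply.
4. Suspend some cells in water for DNA, and freeze the rest in 15% glycerol at −80 °C.
5. Revive on selective agar to maintain the marker.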